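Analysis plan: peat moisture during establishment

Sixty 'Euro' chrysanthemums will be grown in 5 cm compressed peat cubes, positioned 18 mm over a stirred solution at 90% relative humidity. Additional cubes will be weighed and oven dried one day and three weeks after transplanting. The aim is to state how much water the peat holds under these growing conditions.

A quick overall mean would misrepresent both the newly transplanted cubes that hold under 30% water by volume and the roughly one-fifth expected to top 70%, with roots bundled across the gap.

We will therefore score roots before moving any cube, since lifting can produce bundles. The classes will be no contact with the solution, separate roots and a continuous wet bundle. Spares from each will be dried, with percent water calculated as 100 × grams lost / 125 cubic centimetres. Results will give every class's frequency and water content separately for each sampling day.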